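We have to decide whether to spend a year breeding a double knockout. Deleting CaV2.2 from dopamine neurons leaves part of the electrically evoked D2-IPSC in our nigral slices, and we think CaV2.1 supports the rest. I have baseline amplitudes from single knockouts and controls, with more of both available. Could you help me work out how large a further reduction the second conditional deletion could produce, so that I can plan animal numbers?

First remeasure the residual in both genotypes while suppressing norepinephrine axons with UK14,304. Electrical stimulation recruits these axons, and the D2 current they produce will survive any deletion confined to dopamine neurons. It is a small part of a control response but can be about half of a small residual. Planning from your baselines could therefore double the apparent removable current and leave you with roughly a quarter of the mice you need. The size of this input is not well established, so base the decision on your own slices.

Record one cell per slice with AMPA, NMDA, GABA-A and GABA-B receptors blocked. Starting at least five minutes after break-in, stimulate once a minute with identical settings in both groups, for instance five 250 µA pulses at 40 Hz. Take the mean of three stable peaks as B. Add the α2 agonist UK14,304 at 1 µM for about eight minutes, and take the mean of three plateau peaks as U. Replace it with 1 µM idazoxan for another eight minutes and average three peaks, which should climb back toward B.

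Form mouse averages, then genotype averages. Compute 100 × mean U(mutant) / mean U(control), with an interval from resampling mice, and keep the uncorrected B ratio for comparison.

Before trusting this, confirm that B − U is similar between genotypes while (B − U)/B is greater in mutants. Matching fractions would point to rundown or an effect on dopamine neurons themselves. Also compare capacitance-normalized responses to 1 and 10 µM dopamine, and verify that the residual disappears in tetrodotoxin and, separately, in sulpiride.

Treat mutant U as the ceiling on any further reduction, since suppression may be partial. Use its variation between mice to power for a plausible fraction of that ceiling, remembering that current need not be linear in release. Check for leftover CaV2.2 too. If U is near your noise level, the cross is unlikely to be informative.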